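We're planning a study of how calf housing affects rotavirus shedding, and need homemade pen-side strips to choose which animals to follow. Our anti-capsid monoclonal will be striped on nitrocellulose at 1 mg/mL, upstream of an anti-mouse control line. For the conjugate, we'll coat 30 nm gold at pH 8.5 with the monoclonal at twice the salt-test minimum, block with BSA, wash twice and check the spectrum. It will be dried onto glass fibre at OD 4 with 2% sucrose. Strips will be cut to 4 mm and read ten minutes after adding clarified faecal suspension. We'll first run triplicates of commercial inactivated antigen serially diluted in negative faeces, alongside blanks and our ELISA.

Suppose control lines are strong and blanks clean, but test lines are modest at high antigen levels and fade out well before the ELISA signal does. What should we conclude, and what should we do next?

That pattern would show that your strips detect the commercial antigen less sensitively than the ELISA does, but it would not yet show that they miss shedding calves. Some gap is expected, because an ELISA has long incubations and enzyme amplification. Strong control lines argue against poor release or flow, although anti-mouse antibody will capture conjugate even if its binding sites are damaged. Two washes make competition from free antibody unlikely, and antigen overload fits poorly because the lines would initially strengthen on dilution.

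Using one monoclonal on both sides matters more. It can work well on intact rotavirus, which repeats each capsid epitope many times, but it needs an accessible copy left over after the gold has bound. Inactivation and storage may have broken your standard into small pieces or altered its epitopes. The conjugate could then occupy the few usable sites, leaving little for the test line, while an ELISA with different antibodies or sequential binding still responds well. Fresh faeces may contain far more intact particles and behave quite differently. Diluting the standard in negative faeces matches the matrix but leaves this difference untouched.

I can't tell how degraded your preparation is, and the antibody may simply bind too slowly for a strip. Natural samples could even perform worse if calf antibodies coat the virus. Whatever the antigen's condition, what decides how many sites are still free when it reaches the line? The conjugate binds first and keeps binding during migration, so the amount of detector matters. Twice the salt-test minimum keeps gold stable, but nothing yet shows that this loading, or OD 4, suits the sandwich. Excess detector could cover even intact particles, especially in weak samples, while leaving the control line strong. Too little gold would also give faint lines, so another lab's optimum may not be yours.

Treat masking as a possibility and titrate in both directions. Prepare conjugates at 0.5, 1, 2 and 3 times the minimum, discard any whose spectra show aggregation, and run each at OD 0.5, 1, 2, 4 and 8 in a fixed volume. Use duplicate blanks and weak positives, including a natural calf sample in case the standard misleads. Lines that strengthen as detector falls would support masking. Take the strongest condition with clean blanks and repeat the ELISA comparison before selecting calves.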